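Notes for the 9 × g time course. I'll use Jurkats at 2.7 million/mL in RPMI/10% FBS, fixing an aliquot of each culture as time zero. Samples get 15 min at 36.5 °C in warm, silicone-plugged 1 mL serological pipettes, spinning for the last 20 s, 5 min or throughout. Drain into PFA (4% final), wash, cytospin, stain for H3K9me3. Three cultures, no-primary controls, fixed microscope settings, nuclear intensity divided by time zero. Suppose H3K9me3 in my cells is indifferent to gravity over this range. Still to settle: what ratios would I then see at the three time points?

I should see ratios close to 1 at 20 s, 5 min and 15 min, with ordinary staining scatter and no consistent trend across the three cultures.

Time zero never enters a pipette, so could loading and confinement alone move the ratios? All three spun samples spend the same 15 min sealed, so any such effect would shift them together. For that shift to be visible, though, the total amount of H3K9me3 per nucleus would have to change appreciably within a quarter of an hour. This is a stable mark, mostly in constitutive heterochromatin, and its bulk turnover takes many hours.

The most plausible route would be oxygen depletion, which inhibits the demethylases. At roughly 1–2 fmol of oxygen per cell per minute, 2.7 million cells/mL would use about 40–80 µM of the approximately 200 µM initially dissolved. That leaves the suspension well short of hypoxia, and even stalled demethylation would add little in so brief a period. Glucose is ample, the medium is buffered, the pipettes are warm, and gentle pipetting is routine for Jurkats. The handling is too mild and too short to alter the expectation.

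I'll enter 1.0 as the predicted ratio for all three time points. As a rough allowance, individual values may fall 10–20% either side through slide and staining variation, and I'll take the actual spread from the three cultures.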